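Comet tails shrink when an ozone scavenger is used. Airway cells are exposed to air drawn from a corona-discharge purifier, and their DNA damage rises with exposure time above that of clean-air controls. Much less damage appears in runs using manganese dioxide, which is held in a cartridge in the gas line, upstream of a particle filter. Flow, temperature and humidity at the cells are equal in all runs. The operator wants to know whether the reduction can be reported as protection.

Compare the runs with and without the cartridge directly, at matching exposure times below the assay's ceiling. Calculate protection as 1 − (cartridge score − clean-air score)/(no-cartridge score − clean-air score), and average over at least three independent experiments.

A shared baseline like this becomes unsafe when cells are bathed in the scavenger, because even one that protects plasmid may damage cellular DNA. Dissolved carboxy-PTIO can give lymphocytes roughly 60% comet damage, which plasma exposure leaves unaltered. Other cells and assays give differing results, so test any dissolved scavenger on your own unexposed cells before interpreting it.

In this arrangement the manganese dioxide stays in the gas line, behind a filter, and never touches the culture. It cannot injure the cells by contact, and no screen of its toxicity is needed. The smaller tails can be read as protection.

Report that the cartridge removes a damaging component of the gas. Because it may remove more than ozone, measure ozone at the chamber and seek independent confirmation before naming it as the sole cause.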